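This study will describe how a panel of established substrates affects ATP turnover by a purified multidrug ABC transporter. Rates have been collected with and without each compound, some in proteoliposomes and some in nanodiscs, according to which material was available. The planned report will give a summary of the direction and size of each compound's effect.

We will analyze the two systems separately, because pooling could cancel opposite effects. For each compound, we will report absolute rates and the ratio to matched vehicle, fill in any missing system, and confirm reversals with a new reconstitution.

Ratios below one will remain compatible with transport. Topotecan stimulates liposomal ABCG2 but depresses its faster nanodisc turnover, probably through delayed closure. Nor will we assume that a high baseline is maximal, since estrone-3-sulfate stimulates in either setting. How widely this applies is uncertain, so every direction will be measured.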